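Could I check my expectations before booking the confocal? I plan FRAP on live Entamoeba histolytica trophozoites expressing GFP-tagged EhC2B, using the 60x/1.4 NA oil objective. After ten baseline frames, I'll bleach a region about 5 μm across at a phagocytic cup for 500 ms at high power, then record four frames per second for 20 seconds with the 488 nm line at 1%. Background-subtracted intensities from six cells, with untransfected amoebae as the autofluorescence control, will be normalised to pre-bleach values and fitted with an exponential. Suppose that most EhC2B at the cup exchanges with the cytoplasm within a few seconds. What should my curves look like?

The bleach pulse should give you an abrupt drop at the cup, after which unbleached EhC2B from the cytoplasm will replace the bleached protein. If exchange takes a few seconds, four frames per second gives you a dozen or so points on the rise, and 20 seconds is long enough to see it level off.

I wonder briefly whether the imaging itself could dim the cell enough to be mistaken for that loss. You are taking only about 90 frames at 1% power, though, so I'd expect GFP to fade slightly, and your baseline frames will show the slope. Such fading is gradual and affects the whole cell, so it cannot produce a sudden local step followed by a rise. It might trim the plateau a little without changing the shape.

As for the heights, some exchange will happen during the 500 ms pulse, so the first point afterwards probably won't reach zero. The pulse also destroys part of the cell's total GFP, so even fully mobile protein will recover to somewhat less than its starting intensity.

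You should therefore see a flat baseline at 1, a sharp drop, and a rapid, roughly exponential recovery with a half-time of around one to three seconds. Most of the lost signal should be back within about ten seconds, with the curve settling modestly below the pre-bleach level.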